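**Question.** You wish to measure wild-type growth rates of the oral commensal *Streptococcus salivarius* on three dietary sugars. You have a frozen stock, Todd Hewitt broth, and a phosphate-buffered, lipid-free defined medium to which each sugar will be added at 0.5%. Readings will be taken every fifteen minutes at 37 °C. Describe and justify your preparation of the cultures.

**Model answer.** The assay uses a demanding environment, so it matters how long the population multiplies there beforehand. Given enough generations, even a rare cell with an advantage becomes common, while the label on the tube stays the same. Hamster cell lines chosen for lacking a surface sugar show this pattern: cells of unknown origin that make the sugar can overrun them within weeks.

Here, overnights in defined medium would supply the generations. In the related *S. agalactiae*, one to three can enrich mutants in *fabT*, the gene for the repressor of fatty acid synthesis, possibly for want of fatty acids. If *S. salivarius* behaves likewise, which needs checking, adapted cultures could exaggerate wild-type growth and disagree with each other.

I would therefore delay the change of medium until the assay. I would grow three colonies separately overnight in Todd Hewitt, subculture to OD600 0.4, and keep reference pellets. After two washes in sugar-free defined medium, I would inoculate at 0.05 and exclude the first one or two doublings from the fit. Finally, I would sequence *fabT* from the pellets and whole endpoint cultures. New double peaks would indicate a mixture, although clean traces cannot exclude variants each below about 15–20%.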